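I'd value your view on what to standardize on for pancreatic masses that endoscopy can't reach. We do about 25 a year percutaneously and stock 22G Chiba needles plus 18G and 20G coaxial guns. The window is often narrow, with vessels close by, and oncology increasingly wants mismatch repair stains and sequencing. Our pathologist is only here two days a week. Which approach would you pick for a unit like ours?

I'd standardize on CT-guided coaxial core biopsy, using the 20G gun by default and the 18G whenever the window comfortably allows. Cores don't need a pathologist in the room, and they supply mismatch repair stains and sequencing more dependably than unassessed aspirates. The introducer also lets you sample repeatedly after passing the vessels only once.

Plan on arterial and portal venous images, and use ultrasound with Doppler if it shows the mass well. Aim for platelets above 50 × 10⁹/L and an INR of about 1.5 or less. Park the introducer, usually 19G for a 20G gun or 17G for an 18G, at the edge of the mass and target viable tumor away from necrosis. Take three or four 20G cores or two or three 18G cores. Use a 10 mm throw if available when vessels lie beyond the target, allowing for the needle's dead tip. Crossing the stomach is acceptable, but avoid the colon and a dilated pancreatic duct. Observe for about four hours for bleeding and pancreatitis.

Put cores straight into 10% neutral buffered formalin, ideally for 6 to 48 hours, and arrange processing on the pathologist's days away. Ask for two blocks with minimal trimming, one reserved for sequencing. Pancreatic cancers are rich in stroma and many panels want about 20% tumor nuclei, so have the richest area marked for macrodissection.

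Keep the 22G Chiba for cases with no safe throw or unavoidable small bowel transit. Book those when your pathologist can check adequacy, and make extra passes for a cell block. If there is an accessible liver metastasis, biopsy that instead, since it is often easier and also stages the disease. Discuss potentially resectable masses with the surgeon first, because they may not need a biopsy.

A benign result from a suspicious mass warrants repeat sampling or referral. If only the sequencing fails, plasma tumor DNA is a reasonable fallback, although a negative result excludes little.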